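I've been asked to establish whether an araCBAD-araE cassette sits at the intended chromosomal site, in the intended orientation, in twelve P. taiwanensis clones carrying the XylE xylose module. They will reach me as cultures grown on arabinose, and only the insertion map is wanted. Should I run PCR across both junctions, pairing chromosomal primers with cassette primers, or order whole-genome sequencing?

Leftover delivery plasmid is the usual source of false positives, but it can't give products that need a chromosomal primer.

The added transporter does make me think of inputs that harm in excess, much as too much tumour-conditioned medium leaves cultured blood vessels unable to carry fluid reliably. Even one natively regulated araE can hinder this host on arabinose, probably through overexpression, whereas araCBAD alone can suffice. The evidence is mixed, so a growth study would need to check both versions. My cultures could well be dominated by araE mutants.

Could that change my answer? It would have to affect where the cassette lies or which way it faces, and a stop codon or frameshift inside araE does neither.

PCR it is. I'll amplify both junctions from each clone, include the parent and a no-template control, and report which clones give both expected products.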